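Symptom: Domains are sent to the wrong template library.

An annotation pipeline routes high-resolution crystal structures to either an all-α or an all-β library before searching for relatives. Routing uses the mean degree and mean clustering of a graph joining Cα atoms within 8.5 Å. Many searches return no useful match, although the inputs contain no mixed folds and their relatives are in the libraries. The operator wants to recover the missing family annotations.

Likely cause: At 8.5 Å, both folds are rich in triangles, so their averages overlap. Loosening the search cannot repair the resulting misrouting.

Remedy: Keep the two features and retune the radius. Using hundreds of labelled domains, try 5.0–8.5 Å with backbone links intact, stepping by 0.1 Å under 6 Å. Retrain a logistic router at each radius and choose using training data. Expect a narrow optimum around 5.5 Å that disappears by 5.0 Å, where few contacts remain. Verify routing for both classes on unused families, then rerun the failed searches.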